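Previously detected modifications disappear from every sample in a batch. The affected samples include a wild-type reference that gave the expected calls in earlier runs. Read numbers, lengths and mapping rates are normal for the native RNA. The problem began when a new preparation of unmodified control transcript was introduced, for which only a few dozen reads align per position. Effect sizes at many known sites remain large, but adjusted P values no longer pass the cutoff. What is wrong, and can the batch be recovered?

The new control is almost certainly too shallow. Every sample is tested against it, so a few dozen reads limit statistical power throughout the batch, even where effects remain large.

The batch should be recoverable without resequencing the native RNA. Reanalyse the wild type against the earlier control, provided the chemistry matches and both are basecalled identically. If the calls return, process the remaining samples the same way.

Otherwise, sequence more control, aiming for at least 500 to 1,000 reads per position. First find out why coverage was low. Few total reads suggest poor tailing or adapter ligation, short reads suggest degraded or incomplete transcript, and many unmapped reads suggest the wrong template or orientation. Keep the significance cutoff unchanged, and treat the large effects as provisional meanwhile.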